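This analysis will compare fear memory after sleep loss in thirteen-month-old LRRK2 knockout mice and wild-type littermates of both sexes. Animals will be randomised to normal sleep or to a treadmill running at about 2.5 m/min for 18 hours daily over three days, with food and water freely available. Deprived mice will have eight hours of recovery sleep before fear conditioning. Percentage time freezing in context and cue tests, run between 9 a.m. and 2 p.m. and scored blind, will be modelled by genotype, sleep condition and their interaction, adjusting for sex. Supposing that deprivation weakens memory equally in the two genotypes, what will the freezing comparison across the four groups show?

I'll follow the memory from the shock to the freezing score. First the mouse has to feel the shock and register the chamber and tone. At thirteen months, some backgrounds, notably C57BL/6, have lost high-frequency hearing, which could weaken cue learning. Littermates should share that loss, though, and it would have to be severe enough to push cue freezing near the floor to hide a deficit. A clearly audible, lower-frequency tone makes that unlikely, and context memory doesn't depend on hearing it.

Next the association has to be stored. Eight hours of recovery sleep could reduce the impairment, but I am taking as given that a deficit remains and is equal in both genotypes. Then the memory has to be expressed as immobility, and here it could be diverted into active movement or inflated by tiredness or anxiety. The treadmill covers about 2.7 km a day at a slow walk, which is within what mice run voluntarily, and recovery plus the interval before testing should remove most fatigue. The knockout could shift activity or anxiety, but LRRK2 loss causes no gross motor impairment, and a constant shift would enter the genotype term. To create a false interaction, it would have to change freezing selectively after deprivation, by an amount comparable to the memory deficit. I have no good reason to expect that, and pre-shock and pre-tone freezing would provide a check.

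Finally, immobility becomes a percentage, which preserves equal differences reasonably well unless the groups sit near the floor or ceiling.

I therefore expect deprived mice to freeze less than rested mice by about the same amount in knockouts and wild types, giving a main effect of sleep condition and no appreciable interaction. The drop will probably be clearest in the context test, and any baseline genotype difference should persist in both sleep conditions.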